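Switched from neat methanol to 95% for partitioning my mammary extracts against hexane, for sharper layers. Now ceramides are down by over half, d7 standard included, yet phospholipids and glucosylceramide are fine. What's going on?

Your ceramides are most likely going into the hexane. Even 5% water makes the methanol layer a much poorer solvent for them, while phospholipids and glucosylceramide have headgroups polar enough to stay put. Mammary fat dissolved in the hexane can add to the pull, and the d7 loss fits if you spike before partitioning.

1. Check by extracting a saved hexane layer twice with equal volumes of hexane-saturated neat methanol, then drying and running that extract. Finding the missing d7 there confirms it. Expect losses across the class, C16 as well as C24.

2. Try 2% water, accurately measured, with two volumes of hexane. This costs less ceramide and should still remove most triglyceride. Fatty tissue may behave differently, so compare 0%, 2% and 5% on pooled extract, analyze both layers, and use the least water that removes enough fat.

3. Neat methanol keeps the most ceramide but carries over more fat. To sharpen the layers, presaturate the solvents with each other, chill on ice, and spin cold at about 2,000 g for five minutes. Use less extract if fat still blurs the boundary.

4. If you prefer 95%, use less hexane, back-extract it two or three times and pool the methanol layers, checking triglyceride carryover as well as recovery with spikes before and after partitioning.

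If the hexane holds little ceramide, look for precipitate at the interface, and spike d7 into a finished extract to test for suppression. Silica solid-phase extraction is the fallback for very fatty samples.

Keep any remaining hexane layers, since they can rescue these samples. A d7 spike added before partitioning should correct for the loss, though it cannot restore sensitivity. Confirm that it tracks your endogenous ceramides before pooling results from the two methods.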